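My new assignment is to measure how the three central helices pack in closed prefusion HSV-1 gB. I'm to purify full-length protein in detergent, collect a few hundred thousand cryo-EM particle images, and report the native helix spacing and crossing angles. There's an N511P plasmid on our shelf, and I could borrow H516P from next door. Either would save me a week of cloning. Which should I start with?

Neither will do. Each proline traps the open, primed trimer, so I'd be measuring kinked helices under a cracked apex. Wild type is already about three-quarters or more closed, which leaves me plenty of particles. S392C/A527C without a proline would make the sample uniformly closed, but it distorts the loop around 392, and I want native geometry.

I'll spend the week cloning wild type. Then I'll sort particles in 3D, compare classes with the open and closed wild-type models, and take my measurements from the straight, tightly bundled class with a sealed apex.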